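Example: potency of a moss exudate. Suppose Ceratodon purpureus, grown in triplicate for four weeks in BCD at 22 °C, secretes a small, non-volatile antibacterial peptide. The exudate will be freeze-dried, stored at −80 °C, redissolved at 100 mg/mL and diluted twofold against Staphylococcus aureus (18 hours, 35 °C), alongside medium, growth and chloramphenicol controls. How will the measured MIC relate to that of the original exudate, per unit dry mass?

The measured MIC should match that of the original exudate, because freeze-drying removes water while retaining the peptide and other solids in the same proportions. Could freezing and thawing destroy activity? To shift the result by a full dilution step, roughly half would have to be lost. That can happen to large, fragile proteins, but a small peptide has little structure to unfold irreversibly, and dry storage at −80 °C almost halts degradation. Freeze-drying is a standard way to preserve such molecules. Expect the same MIC per unit dry mass, within the assay's usual twofold uncertainty, expressed as milligrams of total exudate solids per millilitre.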